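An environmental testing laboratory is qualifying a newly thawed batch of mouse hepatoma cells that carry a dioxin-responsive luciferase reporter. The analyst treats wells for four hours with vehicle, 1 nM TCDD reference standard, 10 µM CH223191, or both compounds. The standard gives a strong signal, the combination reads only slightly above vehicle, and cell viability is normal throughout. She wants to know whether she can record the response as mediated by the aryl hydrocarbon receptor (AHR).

An antagonist test can mislead when the agonist is one that the antagonist blocks poorly. SU5416 is such a ligand: in short hepatoma assays, 100 nM can retain most of its signal against 10 µM CH223191, although that signal depends on AHR. Evidence for this is limited and mixed across laboratories, so anyone using SU5416 should check blockade by titration and test receptor dependence in AHR-deficient cells.

Here the agonist is TCDD, the standard ligand that CH223191 is known to inhibit. The concern does not apply, and the ordinary interpretation is correct.

The analyst should calculate the retained fraction as (combination − antagonist alone) / (TCDD alone − vehicle) and report it with a confidence interval from independent runs. A small value, in healthy cells and with the antagonist-only wells near baseline, supports an AHR-mediated response. She can record it as such and accept the batch if it meets the laboratory's usual criteria. Neither knockout cells nor additional titrations are needed for this purpose. Her result validates the antagonist for TCDD, and any new agonist would need its own check.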